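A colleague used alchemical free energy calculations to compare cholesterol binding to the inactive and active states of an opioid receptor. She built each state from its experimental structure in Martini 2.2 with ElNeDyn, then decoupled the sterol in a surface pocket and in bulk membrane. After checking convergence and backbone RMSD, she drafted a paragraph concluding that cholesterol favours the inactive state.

The draft needs evidence that the pocket kept its side-chain packing. Nothing in the backbone network prevents a bulky residue from pivoting out toward the lipids. That could alter binding in either state, and the calculation could converge perfectly well on the wrong surface.

She should measure how far each large pocket residue's terminal bead lies from a core backbone bead in every window, using each state's own mapped structure as the standard. Persistent outward excursions should then be checked against atomistic simulations, with and without sterol. Movement that also appears there should be allowed.

Where both experiment and atomistic simulation support inward packing, she should restore it and add an internal distance restraint, with its stiffness chosen to match the atomistic distribution. It must remain on during sampling in all receptor windows, since releasing it after equilibration lets the residue escape again. The same criteria should govern both states.

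Whether this receptor is affected is unknown until she looks. If it is, she should confirm the repaired orientation and present the state preference with and without the correction.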